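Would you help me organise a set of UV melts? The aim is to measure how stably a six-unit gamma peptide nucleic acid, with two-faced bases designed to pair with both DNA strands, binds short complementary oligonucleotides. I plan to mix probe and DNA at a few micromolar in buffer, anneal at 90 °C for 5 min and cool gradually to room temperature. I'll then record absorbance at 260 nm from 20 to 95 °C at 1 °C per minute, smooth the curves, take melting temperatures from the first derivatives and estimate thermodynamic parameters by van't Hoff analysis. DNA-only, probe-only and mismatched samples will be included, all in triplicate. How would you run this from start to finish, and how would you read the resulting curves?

If I imagine getting wrong numbers despite clean controls, I first suspect the ramp, since a sample lagging behind the temperature can give a smooth, reproducible curve with an inflated melting temperature. At 1 °C per minute, equilibration would have to take a minute or more to matter. With rough association constants of 10⁵ to 10⁶ per molar per second and micromolar strands, I expect seconds near the midpoint. A third strand could slow assembly, but this probe is short and preorganised, and has no long duplex to invade. I think serious lag is unlikely, and recording the cooling curve checks it at little cost.

My other candidate is the fitting model. A probe holding both DNA strands forms a three-strand complex, so a duplex equation would give wrong parameters from good data. That is easily avoided by matching the model to the stoichiometry.

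So I would run the plan essentially as written. I'd determine concentrations using extinction coefficients appropriate to the modified bases, then prepare the probe with each strand separately and with both at 1:1:1, alongside the controls. I'd use degassed phosphate buffer with fixed salt and stoppered cuvettes, anneal as planned, and record from 20 to 95 °C and back. I expect the traces to agree within about a degree or two, and would slow the ramp only if they didn't.

I'd smooth lightly for the derivatives and fit the unsmoothed data with sloping baselines. Binding should appear as a cooperative transition that the summed probe-only and DNA-only curves cannot explain, and that weakens or disappears with mismatches. For a single transition with both baselines visible, I'd use the appropriate two- or three-strand van't Hoff model and check it against a roughly tenfold concentration series. Two transitions would suggest stepwise release and need separate treatment, while a missing upper baseline would leave only an approximate melting temperature or a lower limit.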